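Thirty minutes after chemical stimulation, a tube of horse blood and luminol is still growing brighter. The light reports white-cell activity, which peaks much later than reported in pigs or badgers, for reasons unknown. Stopping on their schedule understates it.

Mouse marrow cultures show the pattern over weeks. One progenitor type yields its dendritic cells by day 7, when another looks barren. The second peaks in week three, probably because its route is longer. Both measurements close before the slower subject has delivered.

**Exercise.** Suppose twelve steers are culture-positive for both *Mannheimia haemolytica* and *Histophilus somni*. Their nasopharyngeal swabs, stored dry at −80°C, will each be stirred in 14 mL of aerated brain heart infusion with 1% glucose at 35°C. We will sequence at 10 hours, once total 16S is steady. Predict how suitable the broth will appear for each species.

**Solution.** The endpoint follows overall growth, so it reflects the early majority and can cut off a minority in mid-rise. *M. haemolytica*, level from about 8 hours, corresponds to the pig and the day-7 progenitor, and should look well served. *H. somni* corresponds to the horse and the late progenitor. It will be underrepresented, apparently confirming that it must have CO₂ and supplements.

That inference would be wrong. This broth can enrich *H. somni* from such swabs, with a maximum at about 14 hours. The hour is an empirical estimate from few animals, so establish it locally. Sample 1 mL at time zero and every second hour from 8 to at least 16, including known-negative swabs. Measure each species by qPCR, and plot positives separately, since pooling can conceal the rise. Sequence where the two species are jointly highest.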